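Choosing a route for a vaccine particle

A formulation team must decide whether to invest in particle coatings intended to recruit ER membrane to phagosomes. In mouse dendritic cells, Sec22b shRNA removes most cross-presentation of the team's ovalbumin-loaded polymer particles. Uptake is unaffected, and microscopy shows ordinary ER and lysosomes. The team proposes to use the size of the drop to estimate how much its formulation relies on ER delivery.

That estimate may be too high, because the hairpin can also remove nearly all storage endosomes, which ER and lysosome stains do not reveal. These endosomes contain syntaxin 6 and the peptide-trimming enzyme IRAP (insulin-regulated aminopeptidase). Without IRAP, phagosomes mature early and cross-presentation suffers even when ER proteins arrive normally.

Before choosing a coating, stain Sec22b together with IRAP and syntaxin 6. Collect unsaturated confocal stacks of ten or more planes, keeping settings fixed between knockdown and non-targeting cultures. Graph each cell's mean marker intensity against its remaining Sec22b. If the most depleted cells lack both markers, the presentation drop cannot be assigned wholly to ER delivery. If both persist, this concern largely recedes.

Where endosomes are missing, measure calnexin or TAP on isolated phagosomes to assess delivery directly, ideally including IRAP-knockout cells. Also test rescue with shRNA-resistant Sec22b, since evidence for the loss is confined to one hairpin with reported off-target effects. IRAP's share of the defect is unknown, so no standard correction can repair the estimate.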